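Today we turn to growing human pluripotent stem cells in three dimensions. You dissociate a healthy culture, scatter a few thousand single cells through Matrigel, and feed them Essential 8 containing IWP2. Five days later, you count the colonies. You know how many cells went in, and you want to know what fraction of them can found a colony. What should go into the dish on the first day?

Seed in Essential 8 and IWP2 supplemented with both 1% (w/v) serum albumin and 10 µM Y-27632. Flat culture teaches us to trust the ROCK inhibitor by itself, but isolated cells in gel still die, so your count understates their ability. Essential 8 has no albumin, and supplying it alongside the inhibitor brings survival close to what 10% CloneR gives. The evidence is limited and laboratories differ, so test your line in triplicate with each additive, both together, and CloneR. Score percentage efficiency as 100 × colonies / cells seeded.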